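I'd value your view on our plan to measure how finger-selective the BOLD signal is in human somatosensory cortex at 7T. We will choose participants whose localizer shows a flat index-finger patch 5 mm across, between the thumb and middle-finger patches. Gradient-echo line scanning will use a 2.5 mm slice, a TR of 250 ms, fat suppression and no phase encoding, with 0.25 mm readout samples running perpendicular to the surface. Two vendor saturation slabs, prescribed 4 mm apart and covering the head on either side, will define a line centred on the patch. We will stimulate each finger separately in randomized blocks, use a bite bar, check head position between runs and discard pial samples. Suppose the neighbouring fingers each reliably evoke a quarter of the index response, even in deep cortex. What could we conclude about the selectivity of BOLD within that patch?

A quarter-sized response could reflect overlapping neural representations or blood draining between patches, and either would be a real limit on BOLD selectivity. Discarding pial samples and finding the effect at depth makes large surface veins a less likely cause, though gradient echo still sees intracortical veins. The bite bar and position checks make drift onto a neighbouring patch unlikely, and randomized blocks guard against order effects.

How do you know, though, that the signal comes from inside the patch? Without phase encoding, each 0.25 mm sample sums everything at that readout position across the whole slice. Only the saturation slabs confine it sideways, and 4 mm is their prescribed separation, which leaves the actual profile unknown. You have just 0.5 mm to spare on each side. Slab edges are gradual, and for a given pulse they broaden with slab thickness, so slabs covering the head can have transitions several millimetres wide. Uneven transmit field at 7T and recovery before excitation can also leave signal beneath them.

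Suppose the index patch contributes 4 mm of fully visible cortex, and each finger activates only its own patch, equally strongly. A neighbour then needs to contribute the equivalent of just 1 mm to give a quarter of the index response. An average residual signal of 20% across a 5 mm neighbouring patch would do it. Where the cortex stays flat, the neighbour's deep layers fall in the same samples as the index patch's deep layers. Perfectly selective BOLD could therefore give your result, reliably and at every depth.

As planned, you could conclude that the collected signal responds to all three fingers, but not that BOLD within the patch does. I am confident of that ambiguity, though I can't predict how much leakage you have. In each participant, I would image the line with phase encoding on, keeping the slabs, TR and flip angle unchanged, and weight the localizer's finger maps by that profile. Attribute to the patch only what clearly exceeds the predicted contribution from outside.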